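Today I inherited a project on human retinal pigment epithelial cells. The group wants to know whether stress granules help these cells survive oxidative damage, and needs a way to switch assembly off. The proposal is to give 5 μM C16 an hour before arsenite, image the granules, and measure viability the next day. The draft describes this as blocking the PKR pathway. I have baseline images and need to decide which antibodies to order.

Granules are thought to appear when polysomes release more mRNA than the available proteins can keep soluble. My images will therefore reflect both the stress signal and the supply of cytoplasmic RNA-binding proteins. C16 can change that supply, bringing HuR and TIA-1 out of the nucleus much as actinomycin D does. At our planned dose and timing, it can remove most granules with no drop in eIF2α phosphorylation. A pathway diagram would miss this, since arsenite mainly activates HRI.

So HuR tops my order, followed by YB-1 for scoring granules and antibodies to phosphorylated and total eIF2α. I need HuR's mean nuclear intensity over its mean cytoplasmic intensity, cell by cell, under C16 alone and C16 plus arsenite. Should that ratio sink below vehicle while phosphorylation holds, I cannot credit PKR for missing granules.

I will then vary concentration and pretreatment length, graph granule signal against the ratio, and knock down PKR separately. Lower doses and retinal cells are open questions, because the link is only a correlation in one rat line.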